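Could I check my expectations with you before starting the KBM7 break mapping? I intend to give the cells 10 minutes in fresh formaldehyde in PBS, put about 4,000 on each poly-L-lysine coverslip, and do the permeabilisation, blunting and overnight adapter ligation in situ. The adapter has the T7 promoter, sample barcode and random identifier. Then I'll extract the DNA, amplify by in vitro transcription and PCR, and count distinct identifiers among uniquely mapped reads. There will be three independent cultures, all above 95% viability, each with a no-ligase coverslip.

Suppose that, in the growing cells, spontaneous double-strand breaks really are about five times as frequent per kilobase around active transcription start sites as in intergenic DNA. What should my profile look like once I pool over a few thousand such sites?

The adapter tags double-stranded ends present during ligation, so shearing at extraction adds nothing, and the identifiers collapse amplification duplicates. Could fixation and handling create most of those ends beforehand? That would require cutting both strands close together. Brief, fresh, buffered formaldehyde crosslinks DNA with little cleavage, the fixed nucleus protects against shear, and your cultures contain few dying cells. Even a uniform background equal to the true intergenic rate would only reduce fivefold to threefold.

So I'd expect a clear peak around active start sites in all three cultures, falling towards the intergenic baseline on either side. It should be roughly fivefold, perhaps somewhat less, with the no-ligase coverslips nearly empty.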